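Lower test errors seem to mark the better molecular simulation, but they can mislead. Some models score slightly better when single atoms are assigned an average energy instead of their true one. They then predict impossible behaviour in unfamiliar shapes, probably because their fitted interactions never learned proper binding. A wrong constant can hide behind a good fit.

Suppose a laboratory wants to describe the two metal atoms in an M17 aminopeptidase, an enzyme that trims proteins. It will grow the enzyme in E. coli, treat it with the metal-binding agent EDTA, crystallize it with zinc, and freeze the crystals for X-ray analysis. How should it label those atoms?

An atom's label is another constant supplied by hand, and the adjustable numbers will cover for a wrong one. Here the label takes the place of the atomic energy, and the fraction of sites filled does the covering. Call manganese zinc, and a full site appears about 80% occupied.

That is a real possibility, of unknown frequency. Manganese from the bacterium can remain in both sites despite EDTA and added zinc. It also produces the "anomalous" scattering signal, near a wavelength of 1 Å, often taken as confirming zinc. Before finalizing its model, the laboratory should measure the crystal's X-ray fluorescence, which names the elements present. It should then collect data at 0.98 and 1.305 Å, either side of zinc's absorption edge. At the longer wavelength, zinc's signal collapses while manganese's strengthens.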